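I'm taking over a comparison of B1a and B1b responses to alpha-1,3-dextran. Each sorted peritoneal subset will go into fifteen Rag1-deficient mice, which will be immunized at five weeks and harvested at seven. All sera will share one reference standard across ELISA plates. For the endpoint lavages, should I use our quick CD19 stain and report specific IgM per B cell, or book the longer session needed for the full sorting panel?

Plate-to-plate variation comes to mind first, but the shared standard takes care of that.

What bothers me is that the quick method measures how many cells survive while assuming what kind they are. Over weeks, a purified population can change character or be overtaken from within. A correction for quantity does nothing about a change in kind.

Here the assumption may fail in just one arm. B1b recipients tend to remain mostly B1b, but B1a recipients can finish with both, perhaps from CD5 loss and perhaps from outgrowth. CD19 would count them all alike. If CD5-negative cells make most of the antibody, I'd flatter the B1a cells and could erase a real difference. This rests on limited work, with mixed results from other labs, so I'll treat it as something to test.

I'll book the longer session, to count the two subsets in every mouse. The gate will be CD19-positive, IgM-high, IgD-low, CD43-positive and CD23-negative, with the CD5 split made afterwards. Live lavage cells times each subset's fraction gives the numbers, which I'll inspect by group before opening the ELISA results. Next come plots of specific IgM against each count. If enough mice remain and the counts aren't strongly correlated, I'll fit log(specific IgM) = a + b × log(B1a + 1) + c × log(B1b + 1) and compare b with c. Otherwise I'll simply describe the plots.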